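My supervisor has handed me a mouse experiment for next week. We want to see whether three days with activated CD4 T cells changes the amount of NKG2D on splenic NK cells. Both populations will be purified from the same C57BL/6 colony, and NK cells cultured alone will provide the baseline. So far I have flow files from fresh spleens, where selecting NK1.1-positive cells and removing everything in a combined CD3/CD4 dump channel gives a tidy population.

I should dye the purified NK cells before adding T cells and find them afterwards by that dye. Fresh spleen does not tell me how the dump channel will behave after co-culture. Human NK cells kept with activated T cells can collect CD3 and show low CD4 staining. If mouse cells do likewise, I would dump true NK cells, probably the very ones whose encounters I want to study.

Once purity is confirmed, I'll start with 5 µM CFSE for 10–15 minutes at room temperature, lowering the dose if viability suffers. The quenched, washed cells will supply both arms. FITC must stay free, and CD3 and CD4 each get their own channel, for inspection only.

On day three I'll separate conjugates with EDTA and pipetting, gate live single cells carrying CFSE, confirm NK1.1, and read NKG2D across that whole population. I also need T-only wells to establish that dividing NK cells remain brighter than unlabelled cells.

I am extrapolating from limited human evidence. For each mouse, I'll therefore note what share of labelled cells the dump would have removed and whether their NKG2D differs from the rest.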